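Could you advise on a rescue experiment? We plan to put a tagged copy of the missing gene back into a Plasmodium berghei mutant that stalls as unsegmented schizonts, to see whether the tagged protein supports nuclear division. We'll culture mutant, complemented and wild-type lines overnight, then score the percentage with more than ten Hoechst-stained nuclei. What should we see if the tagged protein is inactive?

Your score records an intermediate step, while your claim concerns the last one. Anything that stalls between the two gets counted as a success. People making heart valve cells from stem cells meet this when cultures show the right markers and then drift into another state, probably because of the growth factors used.

Your early marker is separated DNA, which the parasite produces without dividing its nuclear envelope. Even with an inactive protein, a sizeable share of schizonts could exceed ten spots. That would resemble rescue beside wild type, and your mutant baseline could be high too. The evidence is too slim to predict how high.

Those spots may be chromosome sets within undivided nuclei, so label them "Hoechst foci" and count nuclei separately on Giemsa smears from the same harvest. Score 100 schizonts per stain and line in three experiments, and record merozoites too. True rescue should bring Giemsa counts and merozoite formation to wild-type levels. Plentiful foci with few Giemsa nuclei would suggest that the last division still fails, pending envelope imaging.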